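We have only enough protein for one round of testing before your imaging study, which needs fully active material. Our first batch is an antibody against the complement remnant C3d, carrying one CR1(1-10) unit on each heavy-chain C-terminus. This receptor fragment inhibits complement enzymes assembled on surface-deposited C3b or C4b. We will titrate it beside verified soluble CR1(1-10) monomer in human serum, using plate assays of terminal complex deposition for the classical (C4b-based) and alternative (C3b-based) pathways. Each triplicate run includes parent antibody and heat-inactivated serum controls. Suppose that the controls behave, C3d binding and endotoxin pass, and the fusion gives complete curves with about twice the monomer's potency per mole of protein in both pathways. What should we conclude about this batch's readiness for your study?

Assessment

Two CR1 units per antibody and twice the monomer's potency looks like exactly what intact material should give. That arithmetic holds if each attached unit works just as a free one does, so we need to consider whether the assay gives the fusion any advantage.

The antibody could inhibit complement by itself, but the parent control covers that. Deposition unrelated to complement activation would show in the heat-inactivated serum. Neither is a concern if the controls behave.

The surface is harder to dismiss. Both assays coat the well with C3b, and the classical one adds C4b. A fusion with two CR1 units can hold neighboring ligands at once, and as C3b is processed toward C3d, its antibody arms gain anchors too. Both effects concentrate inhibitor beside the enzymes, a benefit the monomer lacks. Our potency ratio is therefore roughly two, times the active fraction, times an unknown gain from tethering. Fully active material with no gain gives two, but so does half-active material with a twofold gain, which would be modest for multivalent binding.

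Should that gain be the same in both pathways? Alternative-pathway enzymes sit on clustered C3b, which could suit a two-armed inhibitor especially well, whereas classical enzymes are built on C4b. But both surfaces offer neighboring ligands, so geometry alone cannot settle it.

The answer is an empirical one. Intact fusions of this format tend to be roughly tenfold more potent than monomer in the alternative pathway, while staying near twofold in the classical. Bivalent binding to C3b is the likely cause, though it is unproven. Our classical result is therefore ordinary, but our alternative result would be several times too weak. Clipping that separates the CR1 units could do this while leaving C3d binding intact.

We should hold the batch, with fair confidence that it falls short of full activity and less certainty about why. Before using up the protein, we should reserve a few micrograms for reducing and nonreducing gels to look for shortened heavy chains or free CR1. Material for imaging should show a clearly greater than additive alternative-pathway gain.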